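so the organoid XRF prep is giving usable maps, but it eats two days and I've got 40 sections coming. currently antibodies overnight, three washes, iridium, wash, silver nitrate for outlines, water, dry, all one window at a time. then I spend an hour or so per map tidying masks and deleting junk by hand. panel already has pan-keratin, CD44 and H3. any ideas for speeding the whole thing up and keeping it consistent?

I'd drop the silver nitrate and stain in batches. Silver applied after iridium can form flakes containing both metals, which can pass for nuclei and may be much of your junk. Pan-keratin and CD44 should already provide outlines.

1. Test this on existing maps first. Overlay silver, iridium and H3, looking for flakes with both metals but no H3. Ignoring the silver channel leaves those in the iridium map, so segment a few using only pan-keratin, CD44 and H3, and compare with your corrected masks. Then confirm on two windows prepared without silver.

2. See whether H3 alone finds the nuclei. If it does, drop iridium and its wash too. If H3 is weak, keep iridium, which only takes 10 to 30 minutes.

3. Process eight to ten windows together in a holder and humid chamber, with experimental groups mixed across batches. Use one antibody master mix per batch, spun at about 12,000 g for five minutes to remove aggregates. Keep the overnight incubation, since it costs no hands-on time and you know it works.

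4. Standardize the finish with three five-minute washes, two brief dips in ultrapure water, wicking from the frame edge and covered drying. Move the holder gently between baths with the membranes vertical, and include a section from one reference block in every batch.

5. Automate the masks using fitted elemental maps normalized to incident flux and dwell time. For whole organoids, sum the scaled marker channels, blur, threshold and remove small objects, keeping lumens separate. For single cells, use Cellpose with nuclei plus combined keratin and CD44, fine-tuned on five to ten maps you have already corrected. Check it on others, then freeze the settings and review overlays only for failures.

If the antibody outlines are too faint, try the phosphorus, sulfur or scatter maps you may already collect, or register a brightfield image of the same window. If silver proves essential, try it with H3 in place of iridium. Rinse in water before it as well as after, since it precipitates with chloride or phosphate, use fresh filtered solution, and keep the timing fixed and the light low. Neither rinsing nor dilution is known to prevent the iridium flakes, so if you need both stains, first compare spare sections given each alone and both, starting near 10 µM silver. Proceed only if flakes are absent and iridium still follows H3.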